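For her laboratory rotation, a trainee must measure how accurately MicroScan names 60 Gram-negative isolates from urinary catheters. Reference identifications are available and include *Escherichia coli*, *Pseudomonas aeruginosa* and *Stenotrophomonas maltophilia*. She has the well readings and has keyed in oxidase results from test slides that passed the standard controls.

**Could correct wells still give a wrong species?**

Yes. Some oxidase products call *S. maltophilia* positive, and that input alone can yield another non-fermenter's name.

**How should she vet her slides?**

Standard controls miss borderline behavior, and evidence about products is slim. She should compare two brands on the controls and ten or so independent, confirmed *S. maltophilia*, trusting the brand that passes controls and reads that species negative.

**How should she handle a doubtful positive?**

She should retest with the other brand, then recalculate using the trusted reading and unchanged wells. If both read positive, the entry stands.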